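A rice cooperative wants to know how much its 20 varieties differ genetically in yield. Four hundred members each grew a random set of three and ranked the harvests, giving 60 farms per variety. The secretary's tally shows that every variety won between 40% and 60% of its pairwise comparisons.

Ranks carry distance through the frequency of upsets. With unit normal errors, a difference has variance two, so P(i beats j) = Φ((mi − mj)/√2), where Φ is the standard normal distribution function. As this probability approaches zero or one, estimated distances become very uncertain and weighting discards the extremes. That understates genetic SD when it is around twice residual SD or more and farms are few.

Here, 60% implies only √2 × Φ⁻¹(0.6) ≈ 0.36 residual SD, so upsets abound. Proceed normally: fit these Thurstonian means, calculate quasi-variances q, and estimate genetic variance by REML with weights 1/q.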